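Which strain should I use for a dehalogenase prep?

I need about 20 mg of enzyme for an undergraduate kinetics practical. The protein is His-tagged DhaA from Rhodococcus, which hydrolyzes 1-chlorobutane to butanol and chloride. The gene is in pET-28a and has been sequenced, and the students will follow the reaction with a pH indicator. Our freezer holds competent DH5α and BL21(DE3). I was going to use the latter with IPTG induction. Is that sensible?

Use BL21(DE3) with your pET construct, as planned.

The host deserves a second thought when the target is a reductive dehalogenase, which must acquire cobalamin and two [4Fe-4S] clusters. Standard T7 expression can leave such proteins largely inactive. For them, a trc promoter in DH5α is a better first attempt, on limited evidence, and a high-copy B12 uptake plasmid can help even without T7 polymerase.

Your enzyme, however, hydrolyzes its substrate to an alcohol. It does that with amino acid side chains and water, so there is no cofactor to import or insert. B12 supplements and oxygen-free handling would gain you nothing. Keep DH5α for propagating the plasmid, since strong expression from pET requires T7 polymerase.

Grow the cells in LB with kanamycin to an OD600 near 0.6, add 0.5 mM IPTG, and shake overnight at about 20 °C. Check the soluble fraction on a gel and purify it on nickel resin. Dialyze into weak buffer so that imidazole does not mask the pH change, then confirm activity against an enzyme-free blank before class.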